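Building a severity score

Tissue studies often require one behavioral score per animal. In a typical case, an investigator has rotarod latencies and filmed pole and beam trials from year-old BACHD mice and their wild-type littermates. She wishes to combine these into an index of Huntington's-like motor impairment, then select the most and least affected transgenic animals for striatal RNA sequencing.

The standard index counts longer completion times as worse, which can put badly affected mice in the mild group. Animals with rotarod deficits sometimes finish early, notably BACHD mice from 2 to 12 months and young N171-82Q mice.

Build the index from slips, slides, falls and rotarod performance instead. Before adding any completion time, establish its direction against wild-types for that model, age and task, and plot it against errors. Published directions conflict, so this local check is essential. A fast, error-prone animal should never earn a milder score for its speed.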